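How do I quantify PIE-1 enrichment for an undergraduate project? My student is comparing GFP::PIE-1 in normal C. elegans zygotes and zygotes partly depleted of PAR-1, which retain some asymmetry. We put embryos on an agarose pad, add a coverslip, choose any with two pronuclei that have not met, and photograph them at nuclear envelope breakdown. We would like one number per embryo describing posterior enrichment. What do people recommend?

Accept only zygotes whose maternal pronucleus is already migrating, or which are further along, when the coverslip goes on. Two separate pronuclei can be visible while polarity is still forming, and compression during that period can make weak polarizers variable. Normal embryos usually cope, so your controls may give no warning.

Get the pad and microscope ready before dissecting, mount quickly, and stage immediately in transmitted light. In both groups, drop young or ambiguous embryos before looking at GFP. Dissect again if necessary, because waiting on the slide lets them polarize under pressure.

At nuclear envelope breakdown, image the midplane and average a wide lengthwise stripe. Your number is (P − B)/(A − B), where P and A are means in posterior and anterior windows at fixed fractions of embryo length, and B is the signal in untagged embryos.

The advice comes from experience with a single par-1 mutant, so for PIE-1 after partial depletion it is a cheap precaution. Your student could check it by comparing the mean and spread of early and late mounts photographed at the same stage.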